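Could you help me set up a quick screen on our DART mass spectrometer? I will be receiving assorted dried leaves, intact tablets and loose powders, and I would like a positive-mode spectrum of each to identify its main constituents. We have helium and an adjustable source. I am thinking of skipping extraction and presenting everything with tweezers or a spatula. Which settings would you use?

Change the presentation first, and put every sample inside a filter-paper cone. Uncovered leaves and tablets can be damaged by the heat and, like powders, shed into the instrument, risking false positives and stops for cleaning. The cone prevents visible contamination and heat damage. Most leaf and tablet ions lose signal-to-noise, up to roughly two-thirds, so follow up any missing expected target with a more sensitive method.

Take a 7 cm circle of 80 g/m² filter paper and fold it into quarters. Load the tip, clamp the opening, and use a holder with a height stop to keep the tip on the gas axis. A 3 cm source-to-inlet gap and helium at 3 L/min work.

| Load | Gas | Grid | Time |
|---|---|---|---|
| Leaf, 10 mg | 350 °C | 50 V | 30 s |
| Whole tablet | 300 °C | 350 V | 30 s |
| Powder, 20 mg | 200 °C | 350 V | 30 s |

Record an empty cone on either side of each sample, then examine the sample and interface. If there is carryover, residue or scorching, clean up and try less material or heat first. Otherwise, carry on.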